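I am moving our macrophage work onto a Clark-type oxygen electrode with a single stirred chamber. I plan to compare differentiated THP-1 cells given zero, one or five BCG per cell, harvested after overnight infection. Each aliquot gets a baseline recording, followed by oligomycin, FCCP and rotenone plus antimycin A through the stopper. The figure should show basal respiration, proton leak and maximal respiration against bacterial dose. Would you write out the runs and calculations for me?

A quick analysis could show a steeper decline with dose than really exists. At high bacterial loads, FCCP followed by respiratory inhibitors can increase non-mitochondrial oxygen use, possibly through an oxidative burst. Treating that closing rate as the background for the whole trace removes too much. If it overtakes the opening rate, basal respiration and leak both fall below zero. The essential change is to add matched runs that never see FCCP.

1. Wash away extracellular bacteria, and test the last wash for oxygen consumption.
2. Divide each preparation, including the uninfected one, into paired aliquots. Aim for about six pairs per dose.
3. Give one aliquot your full sequence. Give its partner oligomycin, vehicle and rotenone/antimycin A at the same times. Alternate which goes first, keep oxygen from running low, and clean the chamber thoroughly, because these compounds carry over.
4. Convert slopes to consumption per million cells. Partners should agree until the second addition.
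5. At each dose, average the lowest stable post-inhibitor rates from the vehicle runs, and call this B. Every dose needs its own B, since infection alone can elevate it.
6. Calculate basal respiration as the last baseline rate minus B, and leak as the lowest oligomycin rate minus B. Confirm that leak lies between zero and basal respiration. Their difference, ATP-linked respiration, does not depend on B.
7. Calculate maximal respiration twice, subtracting either that run's closing rate or B from the FCCP peak. The true background at the peak is unknown, so state whether the choice alters your trend.
8. Repeat any earlier experiment that gave negative values using these pairs, rather than zeroing or dropping the values.

This correction rests on little evidence, gathered in plates, and is supported only for basal respiration and leak. Your pairs provide the check. Wherever partners finish at the same rate, as is likelier at low doses, ordinary subtraction will do.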